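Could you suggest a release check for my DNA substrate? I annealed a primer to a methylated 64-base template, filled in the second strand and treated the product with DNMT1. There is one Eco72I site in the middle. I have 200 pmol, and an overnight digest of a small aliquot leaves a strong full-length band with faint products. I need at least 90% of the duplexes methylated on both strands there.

The usual check accepts 90% survival as 90% full methylation, but molecules that DNMT1 missed are hemimethylated, and many will survive too. Expect very roughly half to be cut at 1.8 units per pmol over 16 hours at 37 °C. A methyl group next to the cleaved bond does not ensure protection, so your faint products matter.

First, make synthetic versions of your duplex with neither strand, each single strand and both strands methylated. Digest them beside your sample at that dose, confirming complete cutting of the unmethylated version and survival of the doubly methylated one.

Next, quantify cleavage on 20% polyacrylamide with 8 M urea, adding a native gel to distinguish nicks from breaks. Take h from the control methylated only on the template strand, since one half is just a starting estimate.

Divide your sample's cut fraction by h to get the most incomplete methylation it could contain. With h at 0.5, release the batch only at 5% cleavage or less.

Finally, check that MspJI cuts your product and spares unmethylated DNA. That confirms methylation without proving it on both strands.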